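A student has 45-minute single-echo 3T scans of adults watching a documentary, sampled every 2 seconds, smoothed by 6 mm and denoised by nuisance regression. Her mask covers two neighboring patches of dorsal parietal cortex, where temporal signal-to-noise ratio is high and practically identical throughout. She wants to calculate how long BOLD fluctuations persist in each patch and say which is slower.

Write a voxel's series as the sum of independent neural signal, slow artifact and white noise, with variances S, D and W. At nonzero lags, white noise contributes no covariance, so the autocorrelation is

A(t) = [S·ρs(t) + D·ρd(t)]/(S + D + W),

where ρs and ρd are the signal and artifact autocorrelations.

Smoothing shrinks W. Near the sinuses, D may be large and uneven, both lowering temporal signal-to-noise ratio (tSNR) and prolonging A(t). Maps there call for tSNR adjustment and independent replication. Reports of that effect are mixed, and plotting decay against tSNR checks for it.

Her patches, however, lie far from the sinuses and have equally high tSNR. There is no quality gradient to remove, so the ordinary estimate applies.

Approximate the curve as a·exp(−bt) + c. Setting this to 0.1 gives exp(−bt) = (0.1 − c)/a, and hence

t = ln[a/(0.1 − c)]/b.

She should fit lags out to about 100 seconds, flag fits with c ≥ 0.1, and compare the patches' unadjusted medians across participants, confirming the order at another threshold.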